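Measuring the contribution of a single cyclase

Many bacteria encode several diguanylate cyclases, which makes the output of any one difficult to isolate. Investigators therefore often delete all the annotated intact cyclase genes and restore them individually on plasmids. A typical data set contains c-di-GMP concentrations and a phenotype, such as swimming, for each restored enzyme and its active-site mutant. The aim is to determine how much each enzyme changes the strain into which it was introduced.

A cell expressing a dead cyclase can contain less c-di-GMP than one expressing no added protein. Even a near-wild-type pool may fall below detection, so using the mutant as the baseline can overstate the enzyme's contribution.

Measure the deletion strain with empty vector (E), active enzyme (A) and inactive enzyme (I), alongside wild type with empty vector. Keep induction, selection and growth phase equal. The baseline is E. Calculate A − E for the net effect, I − E for the dead protein's effect, and A − I for dependence on catalysis. Apply the same controls to phenotypes, and treat nondetects as upper bounds.

A measurable E means that a source remains. Candidates include pseudogenes retaining a catalytic domain downstream of a premature stop. Test their capability by expression, then their actual contribution by deletion and comparison with the immediate parent.

Support for both effects comes from a single strain, and experience elsewhere varies. Check each new background directly, and confirm with an independent assay under several conditions.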